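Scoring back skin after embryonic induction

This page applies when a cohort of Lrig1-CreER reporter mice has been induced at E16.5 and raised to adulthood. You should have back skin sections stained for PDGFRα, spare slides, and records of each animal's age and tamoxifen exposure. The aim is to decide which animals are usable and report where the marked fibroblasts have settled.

1. Establish efficiency from a pilot litter, because equal doses can produce unequal recombination.
2. Choose the matching expectation, since this determines what you will call abnormal. Sparse labelling mostly occupies dermal papillae and arrector pili. Efficient labelling includes papillary dermis, builds up in the dermal sheath and extends into reticular dermis. The fat remains mostly unlabelled apart from scattered Sca1+ cells.
3. Keep animals with reticular signal. Applying the familiar "upper dermis only" rule could discard your best inductions. Judge leakiness from mice never given tamoxifen.
4. Report reporter-positive PDGFRα+ cells divided by all PDGFRα+ cells, per compartment and mouse. Separate sheath from interfollicular cells, and adipocytes from stroma, so that one population cannot distort another's score.
5. Characterise deep cells with Sca1, since adults lack Dlk1 protein and express CD26 in most reticular fibroblasts. Match hair cycle stages, because Lrig1 expression rises in anagen.
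6. Add an E16.5 Dlk1-CreER trace if you must distinguish lineages. Its label should remain deep in adult telogen skin.
7. Record your own reticular baseline, as the supporting evidence is too limited to supply a cutoff.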